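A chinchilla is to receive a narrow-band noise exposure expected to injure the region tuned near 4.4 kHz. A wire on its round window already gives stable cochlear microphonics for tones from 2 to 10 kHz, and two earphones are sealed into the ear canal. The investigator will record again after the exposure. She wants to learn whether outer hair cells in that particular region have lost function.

The whole microphonic pools many places, so isolate this one by suppression. Present a 2.1-kHz probe at 30 dB SPL, with and without a 4.4-kHz suppressor at 55 dB SPL. Subtract the complex amplitudes at 2.1 kHz, and compare this residual before and after exposure. It represents the suppressor's place.

Putting both tones near 4.4 kHz would select cells whose rapidly changing phases mostly cancel, leaving a residual roughly 18 dB below the probe-alone response, rather than about 8 dB. These sizes rest on little evidence, so verify them at baseline.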